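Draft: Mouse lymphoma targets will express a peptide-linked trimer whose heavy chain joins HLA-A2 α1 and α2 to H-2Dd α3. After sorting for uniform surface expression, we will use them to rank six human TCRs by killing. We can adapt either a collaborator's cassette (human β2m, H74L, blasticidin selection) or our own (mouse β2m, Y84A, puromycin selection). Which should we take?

Comments: Uneven expression would ordinarily be the worry, but sorting covers it.

Both options, though, put an established format onto a cross-species fusion, where familiar modifications may stop working. In the related A2/Kb chimera, trimers with mouse β2m and either Y84A or a disulfide trap can elicit nothing from a proven TCR. With the cause unknown, the same failure is only a suspicion for Dd, but it could make you reject six good receptors.

1. Start from the collaborator's cassette, confirming that it retains Y84. Human β2m, Y84 and H74L together have the best support in A2/Kb, though nobody knows which is decisive.
2. Establish that one TCR kills peptide-pulsed cells bearing untethered A2/Dd.
3. Test that TCR against cognate and irrelevant-epitope trimers, and begin ranking only if killing is specific.
4. If it fails, change β2m species and groove substitutions independently, and retest.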